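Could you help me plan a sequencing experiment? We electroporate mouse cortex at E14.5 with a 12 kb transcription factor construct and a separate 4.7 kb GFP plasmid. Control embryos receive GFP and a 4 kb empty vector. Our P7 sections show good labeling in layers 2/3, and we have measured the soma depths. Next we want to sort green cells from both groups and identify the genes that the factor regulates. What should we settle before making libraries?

The usual approach is to sort on GFP and assume that the factor came along, but your small reporter can label cells that the large construct never reached. Small DNA seems to penetrate farther from the ventricle, entering older cells that settle deeper. The large construct will favor later-born, superficial neurons, although dilution would suggest the opposite. Your sorted pool would contain untreated cells, weakening real effects. Selecting only factor-positive cells could instead confuse birthdate differences with regulation.

First, rebuild both the reporter and the empty vector to about 12 kb. This matters most, because both groups should then sample the same cohort. Mismatched lengths are useful when you want different cohorts.

Next, check that the uncut preparations are similarly supercoiled on a gel, and keep them cold. Use equimolar amounts totaling at most about 4 µg/µL.

Finally, since support for this explanation is still thin, stain pilot sections for the factor. Within each brain, check that deep green cells express it as consistently as superficial ones. Then make libraries, treating animals as replicates.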